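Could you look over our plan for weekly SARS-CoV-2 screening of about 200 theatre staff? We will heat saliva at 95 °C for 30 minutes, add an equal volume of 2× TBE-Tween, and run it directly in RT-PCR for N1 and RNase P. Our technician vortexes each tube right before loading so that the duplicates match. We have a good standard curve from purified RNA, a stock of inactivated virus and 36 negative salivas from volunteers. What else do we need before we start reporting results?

First, drop that last vortex. It can raise Ct values by several cycles and turn positives negative, probably because it lifts inhibitory particles into the pipette. You have no extraction step to remove them.

Process each tube this way.

1. Heat as planned, cool the closed tube, add the buffer and finish all mixing.
2. Stand it upright at room temperature for at least five minutes. Validate any brief spin before substituting it.
3. Transfer 5 µL of the upper liquid into 15 µL of master mix, keeping the tip away from the sediment.
4. Take the duplicate without flicking, vortexing or pipetting up and down. If the sediment rises, wait again.

The evidence for settling is limited and results differ between laboratories, so check it with your reagents. Set a Ct cutoff from your standard curve and detection limit. Before heating, spike each volunteer's saliva with inactivated virus at about a million genome copies per mL. Keep donors separate, because pooling hides the troublesome ones. Run each in replicate, both settled and freshly mixed, then compare detection rates and the delay, which is observed Ct minus expected Ct. At full efficiency, apparent fold loss is 2 raised to that delay, so five cycles means 32-fold. Confirm each primer set in saliva, since success on purified RNA may not carry over.

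Even with settling, allow for missing roughly one spiked sample in ten, and possibly more among infected people. Such samples can look ordinary and amplify RNase P normally, so that control cannot vouch for a negative. A separately spiked aliquot tests for interference more directly. If the spike fails, or you suspect infection in someone who tested negative, extract RNA or collect a swab. Neither further dilution nor extra heating is a dependable rescue.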